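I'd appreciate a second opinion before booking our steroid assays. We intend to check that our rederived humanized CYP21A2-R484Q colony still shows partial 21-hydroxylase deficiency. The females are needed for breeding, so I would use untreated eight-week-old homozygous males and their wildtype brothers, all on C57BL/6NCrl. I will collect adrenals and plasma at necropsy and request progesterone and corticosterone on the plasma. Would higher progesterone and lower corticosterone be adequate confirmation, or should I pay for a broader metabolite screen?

Those two hormones are adequate. An all-male cohort would need more thought if you were relying on urine, where tetrahydrocorticosterone can escape detection even in wildtypes and so cannot register a drop. That is when a triply hydroxylated tetrahydroprogesterone earns its place as the main marker. You are sampling blood, and plasma progesterone and corticosterone distinguish the genotypes in males of this line at eight weeks.

Collect all samples within the same short window of the day, alternating mutants and wildtypes. Keep handling brief and consistent, since corticosterone responds quickly to stress and follows a daily rhythm. Separate and freeze the plasma promptly, then have both groups assayed in one batch with the usual calibrators and quality controls.

Compare each hormone between the mutants and their brothers, showing individual values and the uncertainty of the group difference. Skip the broader screen. If progesterone is clearly higher and corticosterone lower in the mutants, conclude that these males retain the expected hormonal phenotype.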